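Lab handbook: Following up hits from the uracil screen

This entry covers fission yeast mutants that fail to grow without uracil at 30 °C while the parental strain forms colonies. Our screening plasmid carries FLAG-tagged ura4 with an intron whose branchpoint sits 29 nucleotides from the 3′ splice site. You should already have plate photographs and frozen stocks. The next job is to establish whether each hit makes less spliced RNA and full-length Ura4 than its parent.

1. Build 12-, 16- and 21-nucleotide versions without introducing nearer acceptors. Growth needs less product than bands do, so the screening plasmid may leave even parental lanes empty.
2. Test all four in both strains by spotting, RT–PCR and blotting, because each assay has its own useful range.
3. For gels and blots, choose an intermediate version with clear parental product and reduced mutant product. Both strains may grow, since little enzyme suffices.
4. Retain the weak plasmid for spotting, where it discriminates best, and present all four to link the assays.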